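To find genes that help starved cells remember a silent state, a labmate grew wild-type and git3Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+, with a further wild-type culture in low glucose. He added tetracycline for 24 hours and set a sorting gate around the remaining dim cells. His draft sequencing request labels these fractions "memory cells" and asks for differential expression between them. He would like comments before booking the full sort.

Run cytometry on all three cultures without tetracycline before booking anything. Set the off gate at the 99th percentile of GFP-negative cells, and compare entire histograms with silenced wild-type and unsilenced controls.

The gene list depends on those dim cells sharing a starting state. Both git3Δ and low glucose can weaken silencing before release, even though they lower Epe1 and favor spreading at a native boundary. This rests on little evidence, so he should measure the shift himself.

Where the baseline is shifted, he should drop the memory label and report defective initial silencing, with inheritance unresolved. Sequencing the late dim cells would mix any memory effect with differences in starting chromatin and growth. Normalizing to the initial off fraction repairs neither problem.

If a separate off peak exists, he could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline, counting doublings. His conclusions would apply only to that subset. He should also measure Epe1 protein, because its regulation here is translational and RNA-seq would miss it.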